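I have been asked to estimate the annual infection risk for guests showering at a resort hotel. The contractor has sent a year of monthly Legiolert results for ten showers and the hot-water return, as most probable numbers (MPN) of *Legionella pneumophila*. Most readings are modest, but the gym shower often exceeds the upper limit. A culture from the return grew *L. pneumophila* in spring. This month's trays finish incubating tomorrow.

The gym shower will drive my dose estimate, so I need to know what grows in its wells. Other bacteria can turn them brown or turbid, and one living in that fixture could fill the tray month after month. The spring culture speaks only for the return.

First I must stop anyone discarding tomorrow's trays. From each, I will have randomly chosen large and small positive wells sampled under BSL-2 containment and tested by species-specific PCR. If all n confirm, the one-sided 95% lower bound on the true fraction is 0.05^(1/n), or 74% for ten, and I can use that MPN with n stated.

If any fail, I need the remaining positives tested and the MPN recalculated from confirmed wells. Otherwise that tray is unquantifiable. I cannot just scale by the confirmed fraction, because MPN is nonlinear and a full tray gives only a lower bound.

The older readings stay presumptive, so the risk model waits for resampling. Even if the gym wells prove false, I cannot call that shower free of *L. pneumophila*.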